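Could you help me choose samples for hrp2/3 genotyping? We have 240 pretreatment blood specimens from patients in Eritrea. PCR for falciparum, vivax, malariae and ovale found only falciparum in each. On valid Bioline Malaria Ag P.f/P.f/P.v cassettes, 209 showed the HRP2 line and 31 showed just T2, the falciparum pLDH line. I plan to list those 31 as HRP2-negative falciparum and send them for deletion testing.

The usual reading takes T2 alone as falciparum with a possible deletion, and its weakness is that P. malariae and P. ovale seem usually to give that same pattern. When the cassette is the only evidence and those species circulate, the result belongs under "species unresolved". Your PCR, however, looked for all four species and found only falciparum. Neither of the other parasites is there to explain the line, so go ahead as planned.

1. List the 31 as falciparum with a negative HRP2 line, about 13% of this collection.
2. Run hrp2 and hrp3 assays with intact and deleted controls, including some of your HRP2-positive specimens for comparison.
3. Confirm that single-copy falciparum genes amplify before calling a deletion, because scarce or degraded DNA can mimic one.
4. Report confirmed deletions separately from negative HRP2 lines, which can also reflect low antigen levels.

Reports of the cross-reaction are inconsistent across laboratories. Should you later use these cassettes on untyped patients, check their patterns against PCR species first. Your present specimens need no recoding.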